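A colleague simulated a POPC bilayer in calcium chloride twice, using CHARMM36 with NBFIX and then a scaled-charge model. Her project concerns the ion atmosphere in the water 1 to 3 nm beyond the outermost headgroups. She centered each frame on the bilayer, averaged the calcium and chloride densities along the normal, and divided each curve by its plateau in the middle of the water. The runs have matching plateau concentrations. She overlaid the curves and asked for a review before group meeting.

The overlay is the right analysis for this project. Such a figure becomes misleading when it is used to say how much calcium is bound to phosphatidylcholine. Within the headgroups, a fully hydrated ion can lie as deep as one attached to a lipid, so two models can produce similar curves even though NBFIX allows far fewer direct contacts. A claim about binding would require counting ions within 0.325 nm of phosphate or carbonyl oxygens.

Her region, however, begins a nanometer beyond the lipids. No ion there touches a headgroup, and there are no coordination states to confuse. She is studying the diffuse layer, which profiles describe directly and a contact count would omit.

She should go ahead with the figure, comparing the height of each curve and how quickly it returns to its plateau. Matching the bulk concentrations was sensible, because the screening length depends on ionic strength. Error bands from consecutive blocks of each trajectory will show whether any gap exceeds the noise, and the caption should state the distance range being compared.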